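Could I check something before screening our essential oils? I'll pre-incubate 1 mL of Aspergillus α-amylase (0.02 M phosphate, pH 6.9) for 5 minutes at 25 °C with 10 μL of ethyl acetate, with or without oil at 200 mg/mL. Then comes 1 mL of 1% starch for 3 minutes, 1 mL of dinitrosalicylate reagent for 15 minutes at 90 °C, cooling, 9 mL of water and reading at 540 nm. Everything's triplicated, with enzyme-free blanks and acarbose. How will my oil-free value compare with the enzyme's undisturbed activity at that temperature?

The oil-free tube differs from an undisturbed reaction by 10 μL of ethyl acetate, roughly 100 μmol. That is 1% by volume during pre-incubation and 0.5% during digestion. Enzyme-free blanks remove background colour, but cannot correct a change in catalysis or in the colour produced per unit of sugar.

Direct interference with absorbance or buffer pH is the first possibility. Ethyl acetate is neutral and does not absorb at 540 nm. Several percent would have to hydrolyse to acetic acid to shift this buffer appreciably, whereas spontaneous hydrolysis over eight minutes at pH 6.9 and 25 °C is negligible. Only substantial esterase contamination would change that.

The solvent could also disturb the enzyme. However, 1% is well below its water solubility of roughly 8%, so after mixing there is no separate phase at which protein could unfold. A compact, calcium-stabilised fungal amylase should retain most of its activity through such a brief, mild exposure.

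Hydrolysis does occur during colour development, when hot alkali saponifies the ester. A usual dinitrosalicylate recipe supplies about 400 μmol of hydroxide per millilitre, so up to a quarter could be consumed. Hydroxide would fall from roughly 0.13 to 0.10 M, only a little over 0.1 pH unit. The mixture remains strongly alkaline and is heated for a generous 15 minutes, so any loss of colour should be modest. That loss would largely cancel between oil and oil-free tubes, although not against maltose standards made without solvent.

The oil-free value should therefore be close to the undisturbed activity at 25 °C and pH 6.9, perhaps slightly lower, and it is the appropriate reference for the oils. One set with 10 μL of buffer replacing the solvent will measure any small offset. Adding the same ethyl acetate to the acarbose tubes and any maltose standards keeps those comparisons matched.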